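A hasty reader, seeing the energy sensor AMPK activated after gene silencing in fly neurons, would conclude that the gene restrains it. But silencing hairpins that target nothing can activate it too, possibly through the machinery that processes them. An experimental tool can move the baseline before its intended action contributes anything.

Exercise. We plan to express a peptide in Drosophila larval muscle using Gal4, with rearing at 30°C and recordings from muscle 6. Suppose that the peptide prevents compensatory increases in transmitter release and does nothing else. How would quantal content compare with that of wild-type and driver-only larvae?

Solution. With no deliberate challenge, one might predict no differences. However, the driver, like the hairpin, is an intervention itself. Its particular effect, which remains unexplained, is to lower quantal size by about 35–40% at 30°C, with quantal content rising about 50% in compensation.

The peptide should remove that rise. Taking wild type as 1, expect roughly 1.5 for the driver and 1 for the peptide. Requiring a difference from both controls would discard this active peptide.

Use the driver as the baseline, and look for similarly small miniatures with reduced evoked potentials. Then retest at 25°C, checking expression, because compensation for impaired receptors can also fail through heat, and a warm result cannot establish a specific homeostatic defect.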